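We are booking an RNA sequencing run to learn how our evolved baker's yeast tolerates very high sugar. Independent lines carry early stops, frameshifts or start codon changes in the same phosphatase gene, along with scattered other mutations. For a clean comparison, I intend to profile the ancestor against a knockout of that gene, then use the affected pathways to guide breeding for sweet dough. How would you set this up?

Settle which strain to profile first. Your mutations may retain some function, and a knockout could share their pathway signals yet be sugar sensitive. You would then be breeding toward the wrong expression pattern.

Introduce several of the exact mutations separately into the ancestor's own copy of the gene. Compare their growth with the ancestor, evolved lines and knockout on the original high-sugar medium and ordinary medium. Sequence RNA from the ancestor and those reconstructions that reproduce the evolved tolerance, keeping the knockout only as an additional comparison.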